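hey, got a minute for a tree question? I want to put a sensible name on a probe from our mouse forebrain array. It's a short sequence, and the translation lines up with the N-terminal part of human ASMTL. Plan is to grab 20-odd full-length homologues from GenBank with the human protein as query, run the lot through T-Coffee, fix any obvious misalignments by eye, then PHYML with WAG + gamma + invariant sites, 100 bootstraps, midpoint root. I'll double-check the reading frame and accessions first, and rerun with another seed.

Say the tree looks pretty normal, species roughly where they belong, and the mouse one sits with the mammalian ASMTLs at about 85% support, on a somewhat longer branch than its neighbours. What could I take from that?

The thing I'd think about is that your fragment will leave most alignment columns empty for mouse. PHYML treats those gaps as unknowns, though, so they don't count as differences or pull it towards any group. The full-length proteins set the backbone, and the mouse sequence gets placed using the residues it has. For that to mislead you, the overlap would need to be misaligned or nearly uninformative. You're checking the frame and alignment, and too little information would usually leave it wandering between bootstrap replicates. Getting about 85% in an otherwise sensible tree suggests there's enough signal.

The somewhat longer branch is unremarkable too. Rodent proteins often evolve faster, and a length estimated from a short stretch is noisy, so I wouldn't read a change of function into it.

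You can take it as reasonably good evidence that the probe represents the mouse counterpart of ASMTL. I'd label it "putative mouse Asmtl, partial sequence, N-terminal region" and note the 85% support alongside.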